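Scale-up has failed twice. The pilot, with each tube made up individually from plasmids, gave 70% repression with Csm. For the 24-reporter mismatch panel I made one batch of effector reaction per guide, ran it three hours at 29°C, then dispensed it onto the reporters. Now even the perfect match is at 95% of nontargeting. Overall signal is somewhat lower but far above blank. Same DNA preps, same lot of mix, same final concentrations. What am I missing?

My best bet is the three-hour head start, assuming your pilot had all the plasmids present from the start. Pre-expression helps Cascade, but it can erase repression by an otherwise active Csm complex. The reason is unknown, and it may not hold for every Csm. The complex may lose activity, or fail to keep up with new transcripts in aging mix. Keep making one batch per guide, but prepare it on ice, dispense it straight onto the reporters and start reading.

There are two other causes worth considering:

- The batch may have run short of oxygen. Extract relies partly on respiration for energy, so a deep volume in a tube can express far less than a few microliters does. You would make little Csm, then restore aeration on dispensing, allowing the reporter to express unopposed. Split the mix into pilot-sized volumes before incubating.
- The complex may be settling as aggregates or sticking to plastic during transfer. Mix gently just before dispensing, avoid spinning the incubated batch, and use low-binding plastic. Expressing it in the final wells also avoids this.

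You can separate these in one run with just the perfect-match reporter. Prepare one master mix each for the targeting and nontargeting guides, and compare four treatments: small aliquots with reporter added immediately, small aliquots with reporter added at three hours, small aliquots transferred onto reporter at three hours, and the full-size batch handled as before. Include the original pilot setup alongside.

If all three delayed versions fail, timing is the likely answer. If only the bulk incubation fails, it is aeration, and if just the two transferred versions fail, it is handling. If only the individually assembled pilot works, check the batch recipe and mixing, particularly for a missing guide, Cas6 or T7 polymerase component.

Should you need bulk pre-expression, try just 30 to 60 minutes, shaking it as a shallow layer in a large tube or wide well, and confirm that it still represses before running the panel. Otherwise, the safest course is to dispense fresh, cold master mix and follow the pilot's volume and timing exactly. Keep a nontargeting control for every reporter, since the mismatches can themselves alter expression.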